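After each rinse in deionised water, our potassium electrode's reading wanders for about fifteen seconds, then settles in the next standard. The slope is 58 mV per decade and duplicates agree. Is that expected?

Yes, that's expected. Deionised water contains almost no potassium and conducts poorly, so the membrane potential and reference junction are poorly defined during the rinse and need a moment to re-establish in the next solution. Fifteen seconds is a healthy settling time, 58 mV per decade is close to the theoretical 59.2 at 25 °C, and your duplicates agree, so there is nothing to fix.

A few habits will keep the results consistent:

- Rinse briefly and blot the electrode body dry without rubbing the membrane.
- Read at the same point each time, either after a fixed 30 to 60 seconds or when the meter shows it is stable. Very dilute solutions can take longer.
- Run standards from low to high to limit carryover, and recheck a middle one every hour or two. A 1 mV shift is about a 4% error in concentration.
- Keep temperature, stirring speed and ionic strength adjuster the same for standards and samples.
- Between runs, leave the electrode in dilute potassium chloride or the maker's recommended solution, because long soaks in deionised water make it sluggish.

If you'd like to shorten the wait, rinse with a little of the next solution instead of water.

It would only need attention if settling stretched to several minutes, the slope fell below about 54 mV per decade, or duplicates began to disagree. In that case, make fresh standards, replace the reference filling solution if it's refillable, and recondition the membrane before considering a new one.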